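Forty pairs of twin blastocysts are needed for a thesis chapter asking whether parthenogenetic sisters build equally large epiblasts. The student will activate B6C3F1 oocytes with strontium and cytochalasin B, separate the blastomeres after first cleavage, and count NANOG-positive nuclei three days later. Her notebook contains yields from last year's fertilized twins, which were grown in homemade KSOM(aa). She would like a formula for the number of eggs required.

Ordinarily she would divide forty by last year's yield, but that number belongs to different embryos. KSOM(aa) can sustain fertilized twins, and intact parthenotes too, while losing most parthenogenetic twins.

A countable pair must pass four successive stages. Let a be the share of eggs becoming diploid 2-cell embryos, s the share of those surviving splitting as pairs, q the share of survivors making two blastocysts, and r the share of those recovered through imaging. Their product is the yield per egg, so she needs 40/(a × s × q × r) eggs.

The borrowed figure misleads at q, and a high s says little about it. If q is a tenth of what she assumed, forty expected pairs become four. She should therefore adopt a commercial single-step human IVF medium, starting with SAGE 1-Step, and test it beside G-TL on some 25 split parthenotes apiece, dividing each activation between them. A lower confidence limit for q then goes into the formula. Evidence for the failure is limited to a single laboratory, and adding a KSOM(aa) arm would check it in hers.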